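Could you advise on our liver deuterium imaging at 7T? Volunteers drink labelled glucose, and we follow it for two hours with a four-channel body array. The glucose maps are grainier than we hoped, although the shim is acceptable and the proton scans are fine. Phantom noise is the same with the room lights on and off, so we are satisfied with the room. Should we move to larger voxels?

Your noise comes from the body, the receiver and any electronics emitting near 46 MHz. Lighting drivers can remain powered with the lamps off, so both your recordings could contain the same interference.

Before enlarging voxels, ask facilities to identify the lighting breaker, possibly in the technical room, and approve switching it with safety systems and participant monitoring preserved. Repeatedly record phantom noise at fixed settings with lights on, switched off, and breaker off. Treat breaker-off as the reference. Benefit varies by room, but unless the switch proves equally quiet, always scan with the breaker off.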